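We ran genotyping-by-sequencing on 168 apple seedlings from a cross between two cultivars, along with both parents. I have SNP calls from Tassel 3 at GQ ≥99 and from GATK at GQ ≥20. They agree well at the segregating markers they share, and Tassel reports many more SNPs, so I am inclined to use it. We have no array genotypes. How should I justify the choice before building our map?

First find out what those extra SNPs are. Overcalled heterozygotes turn monomorphic sites into rare-allele SNPs, even at GQ ≥99, and your shared markers exclude those sites.

Take each caller's entire output. Remove unrelated or poorly sequenced seedlings, repeats and sites fixed for the alternative allele, and require 80% of individuals called after GQ filtering. With n called individuals, compute Ho = heterozygotes/n and MAF = minor allele copies/(2n), then count errors by class.

- Ho <0.2 means AA×AA, where every call carrying the minor allele is wrong. Expect the biggest difference here.
- Ho 0.2–0.8 with MAF ≤0.37 means AA×Aa. Count minor-allele homozygotes and inconsistent parents.
- Ho 0.2–0.8 with MAF >0.37 means Aa×Aa. Count homozygous parents.
- Ho >0.8 means AA×aa. Count homozygous seedlings and heterozygous parents.

Repeat across GQ cutoffs, taking calls in the two middle classes as yield. Compare monomorphic-site and mappable-site errors separately at equal yield, and plot AA×aa errors against that class's calls. Map with sites that have consistent parents and Ho around 0.4–0.6.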